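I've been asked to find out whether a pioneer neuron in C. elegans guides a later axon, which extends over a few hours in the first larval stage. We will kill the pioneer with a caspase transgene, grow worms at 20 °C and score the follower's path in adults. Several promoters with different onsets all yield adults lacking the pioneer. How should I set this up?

I need absence during a brief interval, yet all I know is the eventual outcome. Methods that look comprehensive often leave out some cells or some times, and what they leave out gets misinterpreted. In mouse cortex, small tracer injections miss the earliest-born neurons, and treating everything unlabelled as another class can reverse the inferred birth order.

My overlooked group would be worms whose pioneer is doomed but still has an axon. Followers could track it, and I'd underrate its role.

In pupal fly brains, hid removal can take days, with half the membrane signal left after 50 hours despite 95% adult loss. I can't transfer that timing to worms, but I can check. I'll label the pioneer's membrane and score each animal's remaining axon at the start, middle and end of follower growth, beside stage-matched controls. I'll compare promoters, including the earliest, and take the one that leaves least during those hours without disturbing surrounding tissue.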